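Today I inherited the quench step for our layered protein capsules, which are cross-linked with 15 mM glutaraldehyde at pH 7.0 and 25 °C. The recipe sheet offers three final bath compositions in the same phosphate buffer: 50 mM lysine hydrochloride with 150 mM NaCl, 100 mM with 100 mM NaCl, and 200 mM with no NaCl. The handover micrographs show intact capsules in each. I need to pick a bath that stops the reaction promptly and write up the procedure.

I will use the 200 mM lysine bath, taking the largest excess in the ordinary way.

I would hesitate if these baths were made by adding more and more lysine hydrochloride to an otherwise unchanged buffer. Each increase would then bring extra salt, which can slow the reaction with glutaraldehyde enough for a moderate dose to win. That situation calls for a concentration series, early readings and a control with matching salt.

Here, though, the sums are 50 + 150, 100 + 100 and 200 + 0. Every bath contains 200 mM chloride, and since lysine carries about one net positive charge at this pH, the nominal ionic strengths are about equal too. Dropping to 50 mM would remove three quarters of the amine without removing any salt. I have no salt-related reason to search for an intermediate optimum among these choices.

My procedure will be as follows.

1. I will make a 400 mM stock from 7.31 g of lysine hydrochloride in a final 100 mL of our phosphate buffer, adjusted to pH 7.0 and brought to 25 °C.

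2. At the end of cross-linking, I will mix it with an equal volume of capsule suspension, following the recipe without NaCl. Gentle, immediate mixing should give all the capsules the same start.

3. I will allow 30 minutes initially and check that the pH holds. Some cross-linking will continue during this period, so it belongs in the recorded treatment time.

4. I will collect the capsules and wash them three times in their storage buffer, since an excess of amine does not guarantee complete capture.

5. I will compare their size and shape just after washing and again the next day to confirm that they have stopped changing. Any batch intended for contact with cells will also get a residual aldehyde assay.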